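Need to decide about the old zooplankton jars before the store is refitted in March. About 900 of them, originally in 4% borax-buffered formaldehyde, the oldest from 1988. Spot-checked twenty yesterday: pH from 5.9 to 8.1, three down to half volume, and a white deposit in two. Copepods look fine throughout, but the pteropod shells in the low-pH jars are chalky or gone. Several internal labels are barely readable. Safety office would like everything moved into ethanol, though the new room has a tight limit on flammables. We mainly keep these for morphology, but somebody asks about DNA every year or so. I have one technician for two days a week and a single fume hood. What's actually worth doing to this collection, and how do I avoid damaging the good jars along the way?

I'd keep the collection in buffered formaldehyde, rescue the bad jars and leave the good ones closed. Wholesale transfer would swamp your technician and flammables allowance, shrink soft animals and restore no DNA. Offer the safety office sound lids, spill trays, ventilation and air monitoring instead.

Start by photographing and numbering every jar, marking its fluid level and flagging poor lids, deposits and fading labels. Your spot check suggests roughly 135 low jars, though that is a loose estimate. Treat those first, along with the ones whose pteropods matter, then check pH in the rest, oldest first. At ten minutes each, opening all 900 would take about ten of your technician's weeks, so time the first batch.

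Aim for pH 7.5 to 8.2. Top up low jars with buffered 4% formaldehyde, which is one part concentrated formalin to nine of water, matching the original salinity. Below about pH 7, replace the fluid, draining through mesh finer than the original net, and recheck after a month. Don't spoon borax into everything, since excess can precipitate and high pH damages tissue. The white deposit is probably paraformaldehyde or buffer salts, and can stay unless it coats specimens.

Work on one jar at a time in the hood, rinsing the mesh between samples. Keep the old labels and add new ones in pencil on waterproof archival paper. Record the original pH and shell damage, so nobody later mistakes dissolution in storage for ocean acidification.

Ethanol is worthwhile for valuable surviving pteropods. Pick them out, rinse briefly and step them through 30% and 50% into small vials of buffered 70 to 80% ethanol, trying a few first. Lost shell won't come back.

Tell DNA enquirers to expect short fragments at best, and split future catches into 95% ethanol at sea. If time runs short, prioritise lids, levels and labels before March, and finish the routine pH checks afterwards.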